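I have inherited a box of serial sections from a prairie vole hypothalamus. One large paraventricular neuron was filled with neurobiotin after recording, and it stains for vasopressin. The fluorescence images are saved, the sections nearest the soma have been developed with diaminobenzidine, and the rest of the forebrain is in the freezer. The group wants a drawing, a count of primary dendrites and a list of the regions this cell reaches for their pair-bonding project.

Ordinarily I would find the axon and call everything else dendrite, but vasopressin magnocellular cells can have several axon-like processes. Stopping at one could inflate my dendrite count and hide central targets.

So I will list everything leaving the soma and proximal dendrites at 100×, verify each origin through focus, and follow each process to its end before naming it. Beaded fibers arcing past the fornix toward the median eminence are main axons, and their branches are collaterals. Other independent processes count as axon-like if they contain vesicular glutamate transporter 2, travel far at constant diameter, or branch extensively into thin beaded strings. Short beaded twigs on dendrites stay unclassified.

I need those frozen sections too, screening alternate ones outward until label ends and then filling in. Label can vanish at myelinated tracts and reappear, so I will search along them and in their targets, marking gaps as inferred.

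I will report each class separately as a minimum, with and without ambiguous processes. The evidence is thin and comes from rats, so only tracing will tell me about this vole.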